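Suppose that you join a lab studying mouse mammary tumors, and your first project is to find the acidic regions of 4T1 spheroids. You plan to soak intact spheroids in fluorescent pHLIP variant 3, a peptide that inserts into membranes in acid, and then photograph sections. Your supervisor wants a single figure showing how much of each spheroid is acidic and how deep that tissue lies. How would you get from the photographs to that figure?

Most of you would color in every labeled cell, and you might also expect the signal to fade inward, since the peptide arrives from outside. Both ideas can fail. In large, minimally necrotic spheroids of the human line HCT116, the outer 50 µm is moderately labeled, the signal dips at 50-100 µm, and the core is much brighter. That rim labeling is nonspecific. Whether your mouse line behaves likewise hasn't been established, so you build the test into your experiment.

The test is a second peptide, K-pHLIP, which doesn't insert. Wherever it also labels the tissue, you cannot take pHLIP fluorescence as evidence of acid. If you remember one thing today, make it that control.

First, grow spheroids that are large but have little necrosis, since necrosis can interfere with labeling. As a first attempt, put 750 cells per well into ultra-low attachment 96-well plates in DMEM with 10% fetal bovine serum, spin for 5 minutes at 600 rpm, and wait 4-7 days.

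Second, try 24 hours in 2 µM Alexa 568 pHLIP variant 3. Give other spheroids an equal dose of Alexa 594 K-pHLIP, and include a fixable dead-cell stain in both groups.

Third, wash twice in PBS, fix in 4% paraformaldehyde, embed in OCT, and cut 5 µm cryosections at the equator. Photograph them without changing gain or exposure, and plot brightness against depth.

Now look at the center. Does the signal follow the dead cells? Then use younger spheroids. Do both peptides label it? Then measure pH by an independent method. Is it dim? Then vary spheroid size and incubation time before you conclude anything.

If the center is alive and only pHLIP labels it, you're ready to draw the figure. Show both depth curves, and shade as acidic just the regions with pHLIP signal and no control signal.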